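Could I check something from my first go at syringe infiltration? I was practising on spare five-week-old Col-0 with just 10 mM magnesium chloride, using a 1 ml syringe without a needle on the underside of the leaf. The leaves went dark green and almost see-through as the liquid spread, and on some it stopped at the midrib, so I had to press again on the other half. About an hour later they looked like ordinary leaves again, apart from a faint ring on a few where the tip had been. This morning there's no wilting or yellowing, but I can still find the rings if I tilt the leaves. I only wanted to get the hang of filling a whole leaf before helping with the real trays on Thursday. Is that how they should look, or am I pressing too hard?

Yes, that's just how they should look. The dark, translucent appearance is liquid filling the air spaces, and it fades as the water is taken up or evaporates. The midrib often stops the spread, so doing each half separately is standard.

A faint ring is just a slight bruise from the syringe tip, and with no wilting or yellowing the next morning, your pressure sounds fine. Too much would leave a tear, a hole or a crushed patch that dries out. Keep supporting the leaf with a gloved fingertip, pressing only enough to seal, and let the plunger do the work slowly.

For Thursday, have the plants watered the day before and aim for the morning, when open stomata make filling easier. If the leaves resist, an hour under a clear lid usually helps more than pushing harder. Choose about three fully expanded leaves of similar age per plant and mark their petioles first, since you won't easily recognise them once they clear. Do the mock plants first or use a separate syringe, blot off the excess, and wear eye protection because the suspension can spray back. Let the leaves return to their normal colour before any lids go on, and you're all set.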